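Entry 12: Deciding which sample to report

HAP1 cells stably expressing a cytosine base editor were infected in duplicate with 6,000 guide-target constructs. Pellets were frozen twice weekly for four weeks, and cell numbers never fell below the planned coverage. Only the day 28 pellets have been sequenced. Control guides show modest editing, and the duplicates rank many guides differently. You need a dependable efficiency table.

Likely cause: The harvest may be too late. Edits persist, but edited cells can be outgrown even at high coverage, lowering editing and agreement from around week three. Editor toxicity is a plausible, unproven explanation. Deeper sequencing cannot undo this.

Remedy: Sequence the earlier pellets, and plot mean editing and replicate correlation by day. Find consecutive harvests near peak editing that agree with each other and between duplicates. Expect roughly days 10–17, but trust your curve, since evidence across cell lines is lacking. Within each duplicate, divide their summed edited reads by their summed total reads, omitting harvests after either measure drops.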